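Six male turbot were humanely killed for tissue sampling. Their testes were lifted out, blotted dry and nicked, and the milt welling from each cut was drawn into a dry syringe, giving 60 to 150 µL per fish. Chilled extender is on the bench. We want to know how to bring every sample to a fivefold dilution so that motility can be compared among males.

Most people would read the milt volume and then add four volumes of extender. To see whether that is sound, follow the sperm from testis to slide.

Sperm lie inactive in seminal fluid and swim only briefly once triggered. The motility we record therefore reflects the cells that were able to swim, less those spent or damaged before the reading. When a flatfish is stripped, urine can join the milt on its way out and appears to trigger sperm early by shifting osmolality and pH. The loss grows with each undiluted minute, which is why stripped Senegalese sole milt is drawn into a syringe already holding extender.

That loss requires contact with urine. These samples came directly from excised testes and never passed the urinary outlet, so the ordinary order is right.

For a milt volume V, a fivefold dilution requires a total of 5V, so add 4V of extender. An 80 µL sample takes 320 µL. Mix gently, keep the tubes cold, and read each promptly in triplicate at the same interval after seawater activation.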